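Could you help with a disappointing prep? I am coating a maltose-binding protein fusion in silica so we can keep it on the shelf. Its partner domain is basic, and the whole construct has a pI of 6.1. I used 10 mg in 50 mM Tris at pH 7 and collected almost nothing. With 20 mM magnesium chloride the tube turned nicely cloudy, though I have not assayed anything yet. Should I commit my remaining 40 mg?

Exchange a small portion into 50 mM glycine at pH 7.4, leaving out both Tris and magnesium, and keep checking the pH, which can drift. At your construct's pI, Tris can fail even with a basic partner attached, and magnesium can cloud the tube while most protein stays uncaptured. Glycine may trap nearly all of it, although its track record is short.

React 1 mL for an hour, pellet it and wash with water. Commit the rest only if the supernatant and wash together contain little of your starting protein. Otherwise, try Tris with 20 mM calcium chloride.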